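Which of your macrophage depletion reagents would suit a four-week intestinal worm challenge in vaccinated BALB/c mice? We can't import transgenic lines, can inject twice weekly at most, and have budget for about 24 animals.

I'd use an anti-CSF1R antibody, clone AFS98, which works in ordinary BALB/c mice and depletes resident gut macrophages. A reasonable starting regimen is 400 to 500 µg intraperitoneally twice weekly, from a week before challenge. Start after vaccination is complete so that priming is unaffected.

Many protocols dose more often, so pilot it in four vaccinated, challenged mice, two treated and two controls. Check intestinal macrophages using CD64 or tissue F4/80 staining, since the antibody can mask CD115. That leaves three groups of six or seven: vaccinated with AFS98, vaccinated with rat IgG2a isotype, and unvaccinated, undepleted controls to confirm the challenge worked. Allow about 35 mg of antibody per injected group plus the pilot.

If your worm is H. polygyrus, depleted mice may bleed fatally as larvae leave the gut wall. The risk with AFS98 in BALB/c is uncertain, so agree humane endpoints and check weight, pallor and faecal blood over days 6 to 10, pilot included. If they bleed, pilot a lower larval dose for all groups. Report survival beside worm counts.

There are two alternatives:

1. A CSF1R inhibitor in chow, such as PLX5622 at 1,200 ppm, avoids injections and anti-rat antibody responses. I'd switch to this if depletion is poor, though it also affects other immune cells.
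2. Clodronate liposomes, typically 200 µl twice weekly against PBS liposome controls, are better for a short window, as gut depletion is variable and prolonged dosing can be toxic. I'd avoid them with H. polygyrus, where bleeding can kill over half of even a vaccinated group.

Confirm depletion again at harvest, because infection recruits monocytes that can refill the tissue and make a negative result misleading.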